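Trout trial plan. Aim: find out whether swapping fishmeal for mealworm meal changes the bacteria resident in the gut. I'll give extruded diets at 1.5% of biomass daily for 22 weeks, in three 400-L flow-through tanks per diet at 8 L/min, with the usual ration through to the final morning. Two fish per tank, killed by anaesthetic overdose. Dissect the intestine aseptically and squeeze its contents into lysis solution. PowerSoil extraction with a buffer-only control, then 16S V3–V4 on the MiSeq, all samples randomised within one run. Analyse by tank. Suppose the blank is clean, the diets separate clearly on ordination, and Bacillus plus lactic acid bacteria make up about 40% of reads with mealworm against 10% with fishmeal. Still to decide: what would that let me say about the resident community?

Suppose we announce a changed resident community and turn out to be wrong, despite a clean blank and agreement between tanks. Working backwards, we reach what went into the tube: gut contents from fish fed that morning, consisting largely of partly digested feed.

Extrusion kills most bacteria but leaves amplifiable DNA, and some Bacillus spores may survive. Mealworm meal includes the insects' gut contents, in which Bacillus and lactic acid bacteria are plausible members. Each diet therefore delivers its own bacterial DNA to every replicate tank, and the extraction blank cannot see it.

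Could that supply thirty percentage points? If the fishmeal profile were our baseline, roughly a third of the reads would need to come from these feed taxa. That is quite plausible, because trout digesta often carry a modest bacterial load and feed is continually replenished. Tank water is a smaller concern, since the supply is shared and turns over about every 50 minutes.

We could therefore say that diet changes the bacterial DNA profile of the digesta, but not that it changes the residents. Feed carryover probably explains a substantial part of 40% versus 10%, and this design cannot separate it from colonisation.

We should sequence both finished feeds and the water, and sample rinsed mucosa after about 48 to 72 hours of fasting, checking that the gut is empty. Moving some fish from both groups onto a common diet for a week or two would test persistence. Mucosal differences that outlast feed clearance would support a resident change.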